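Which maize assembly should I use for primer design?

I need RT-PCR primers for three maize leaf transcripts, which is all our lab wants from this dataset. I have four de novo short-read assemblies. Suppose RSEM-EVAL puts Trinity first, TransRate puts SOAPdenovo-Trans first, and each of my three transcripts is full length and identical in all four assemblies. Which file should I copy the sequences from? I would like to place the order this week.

Either leader is fine.

A split like that matters when you need the assembly as a whole, for example as an annotation or expression reference. For model plants and animals, RSEM-EVAL likes complete assemblies and puts up with a lot of duplication, while TransRate likes lean ones and puts up with fragments. On average they order assemblers in almost opposite ways. Labs don't all see the same thing, so someone choosing a reference should check both rankings on their own data and settle any conflict by measuring full-length recovery and redundancy separately.

In your case, though, the three targets are full length and identical in every candidate. Whichever file you open, you will paste exactly the same bases into the primer design program. Duplicated or broken contigs from other genes don't alter those templates, and further assembly evaluation would lead you back to the same three sequences.

Copy them from whichever leader is handier, do your normal primer specificity check against the maize genome, and send the order.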